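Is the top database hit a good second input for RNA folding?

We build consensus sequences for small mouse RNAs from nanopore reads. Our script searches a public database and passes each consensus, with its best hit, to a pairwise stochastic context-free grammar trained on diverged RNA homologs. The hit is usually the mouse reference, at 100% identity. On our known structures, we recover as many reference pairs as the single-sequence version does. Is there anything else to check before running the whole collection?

Yes, count the wrong pairs too. A perfect hit amounts to folding a sequence against itself, whatever its source. Your grammar may have learned that conserved positions tend to pair, and with this input every loop is conserved. The expected result is extra pairs with no net gain in correct ones, which your recovery figure cannot reveal. The share of predictions that are right could be up to about ten points lower.

First, make sure both grammars were trained on the same structures. Run each known RNA alone, with its exact match, and with a diverged homolog. Always score just the mouse structure.

Second, tabulate sensitivity (correct pairs over reference pairs) beside positive predictive value, or PPV (correct pairs over predicted pairs). Divide the former by the latter to get predicted pairs per reference pair. Overcalling shows up as a higher quotient for exact matches at about the same sensitivity. A big drop in sensitivity would instead be a reason to look for a bug.

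Third, open the emission tables. Divide the probability that a base pair is unchanged by the product of the probabilities that each of its bases is unchanged when unpaired. Anything above one suggests a reward for pairing identical positions, though transition probabilities matter as well.

Fourth, and most useful, change the script to select homologs at about 55–80% identity. These can lift both metrics by something like twenty points. Little sensitivity gain remains above 90% or below 25%, and grouping your known RNAs by partner identity will locate your own best window.

Finally, send RNAs with only exact matches to the single-sequence grammar.

Trust your own comparison over these rough sizes. Support comes from one grammar's most probable parses of short RNAs, the cause is inferred, and a penalty for almost exact hits is an extrapolation.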